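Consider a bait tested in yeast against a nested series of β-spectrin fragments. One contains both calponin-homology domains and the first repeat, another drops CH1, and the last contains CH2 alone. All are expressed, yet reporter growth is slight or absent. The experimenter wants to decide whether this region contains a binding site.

Growth reports accessible binding sites. Roughly, available prey equals total prey multiplied by the fraction unmasked. If an element inside CH2 keeps that fraction small, every fragment containing whole CH2 inherits the penalty, so their agreement cannot exclude binding. Only a cut within the domain separates the inhibitor from the rest.

In β-spectrin, the first CH2 helix can act this way. Therefore, delete it along with CH1, retain everything through the first repeat, and compare against the same prey with the helix restored. A large, bait-specific gain at similar expression supports masking.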